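A protein biochemist would naturally assume that cutting off a greasy anchor is harmless if the rest still folds. But anchorless Bcl-xL, though well folded, can lose its ability to inhibit a calcium-release channel. Possibly the anchor places it correctly at the membrane.

An immunologist might similarly trust beads coated with a malaria protein to represent the parasite. Yet live parasites are engulfed at far lower antibody concentrations, perhaps because their packed coat engages antibodies more effectively. Both conveniences keep the recognised binding partner, discard its context and understate its activity.

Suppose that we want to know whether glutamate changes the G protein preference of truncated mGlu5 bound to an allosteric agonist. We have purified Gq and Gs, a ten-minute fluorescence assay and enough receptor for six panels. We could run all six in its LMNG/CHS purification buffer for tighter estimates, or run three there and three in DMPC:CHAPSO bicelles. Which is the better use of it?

The first design observes the protein only outside its natural environment. Whenever that environment helps align or shape the participants, its absence lowers activity in every replicate alike.

Our bilayer corresponds to the anchor and the parasite coat, though the mechanisms may differ. For the one ligand pair on which we have evidence, adding glutamate eliminates Gs activation in detergent, while the pair activates Gs in bicelles. Six detergent panels would make us confident of an exclusion that doesn't hold in lipid.

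Take the second design, because detergent can abolish one coupling while leaving the positive controls intact. Use 12% bicelles at a DMPC:CHAPSO ratio of 2.8:1. In each environment, test both G proteins without ligand, with each ligand and with both, comparing against that environment's baseline. Reserve the claim of ligand-directed selectivity for a loss that survives in lipid and then in cells.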